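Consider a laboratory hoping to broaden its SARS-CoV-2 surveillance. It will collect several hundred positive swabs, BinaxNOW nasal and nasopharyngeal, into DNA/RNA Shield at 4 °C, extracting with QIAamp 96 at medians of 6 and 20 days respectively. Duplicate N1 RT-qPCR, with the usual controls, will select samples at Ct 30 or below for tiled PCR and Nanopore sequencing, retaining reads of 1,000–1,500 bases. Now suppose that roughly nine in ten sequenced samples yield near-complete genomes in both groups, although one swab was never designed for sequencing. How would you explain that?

I start with what the sequencing needs: enough RNA molecules with intact stretches of roughly 1,200 bases. An antigen test is fairly insensitive, so a positive swab probably carries something like a million genome copies or more. The card draws off only part of that, and its buffer releases protein without necessarily destroying the RNA. If a tenth remains and a few percent of that reaches reverse transcription, I still have thousands of templates, against the rough hundreds that tiled PCR needs.

Could the 20-day wait degrade the nasopharyngeal samples and flatter the antigen swabs, which waited only 6 days? Long amplicons are more vulnerable to breaks than the roughly 70-base N1 target, so Ct alone would not reveal that. But Shield inactivates nucleases and is meant to preserve RNA for about a month at room temperature, and longer in the cold. Twenty days at 4 °C is comfortably within that. With nine in ten nasopharyngeal samples succeeding, storage could also have cost at most about ten percentage points among those sequenced, and it cannot explain the antigen swabs' own success.

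I also wonder how much the Ct cutoff evens things out. Ct 30 corresponds very roughly to hundreds of copies per reaction, and Ct 23 to about a hundred times more. Genome completeness levels off once template is sufficient, so the groups could differ considerably in yield and still finish alike. That limits the claim to qualifying samples, but those are the ones the laboratory intends to sequence.

I would take the result at face value. Positive BinaxNOW swabs retain enough sufficiently intact RNA, Shield preserves it, extraction removes the test buffer, and PCR supplies the amount needed for sequencing. Handled this way, they are a sound source of surveillance genomes, and the fraction passing Ct 30 will tell the laboratory how many to collect.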